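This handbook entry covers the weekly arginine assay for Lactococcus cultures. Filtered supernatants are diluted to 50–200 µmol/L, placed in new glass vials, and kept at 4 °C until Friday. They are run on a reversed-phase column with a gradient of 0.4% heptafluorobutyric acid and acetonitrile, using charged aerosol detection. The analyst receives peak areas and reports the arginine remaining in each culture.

1. Keep the glass vials. Unwashed glass inflates arginine in anion-exchange runs with amperometric detection, where arginine is barely retained and overlaps a vial peak that grows with storage. This reversed-phase gradient separates arginine from early peaks, making that bias negligible.
2. Run standards and a routine blank with the batch, so that calibration reflects the current detector response.
3. Read concentrations from the curve, accepting those within its range and above about 10 µmol/L, the quantification limit.
4. Multiply by the dilution factor to recover the culture concentration. No vial correction is needed.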